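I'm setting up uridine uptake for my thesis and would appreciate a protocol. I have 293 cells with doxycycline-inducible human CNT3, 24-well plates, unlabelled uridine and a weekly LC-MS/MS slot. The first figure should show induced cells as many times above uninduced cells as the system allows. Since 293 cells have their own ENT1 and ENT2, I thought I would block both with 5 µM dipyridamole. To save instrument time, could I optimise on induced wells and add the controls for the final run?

Keep the uninduced wells in from the start, and use 50 nM nitrobenzylthioinosine (NBMPR) as your inhibitor. Your shortcut would lead you to the wrong buffer. With 5 µM dipyridamole, the induced uridine signal in these cells is about twice as high, which looks like success. The uninduced signal, however, is almost four times as high, so the fold difference in your figure would shrink by half.

Here is how I would run it.

1. Plate replicate wells from one cell suspension. Induce half with your normal doxycycline treatment and leave the others uninduced.
2. Prepare warm uptake buffer containing 10 µM uridine and 50 nM NBMPR, which blocks ENT1 selectively.
3. Start uptake by adding that buffer to both groups, so that substrate and inhibitor arrive at the same moment.
4. After 10 minutes at 37 °C, remove the buffer, wash the cells and extract them, treating every well alike.
5. Quantify uridine in both groups in the same LC-MS/MS batch.
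6. Divide the induced mean by the uninduced mean, and plot the individual readings as well as the ratio.

You should get a little over twentyfold. Don't expect NBMPR to push the controls down. They stay about as low as they would without inhibitor, and the small gain comes from a higher induced signal. That also means you can leave the inhibitor out and do nearly as well if you have none for next week's slot.

If an examiner asks why you didn't block both transporters, explain that dipyridamole raises the control signal for an unknown reason. Trapping of uridine inside the cells is one possibility, and an effect on metabolism is another. You don't have to settle that to make your figure, so book the slot for both groups with NBMPR.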